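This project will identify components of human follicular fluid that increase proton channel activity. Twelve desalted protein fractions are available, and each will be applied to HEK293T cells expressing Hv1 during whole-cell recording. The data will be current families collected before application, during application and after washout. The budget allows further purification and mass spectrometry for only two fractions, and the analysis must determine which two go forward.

Fractions will be ranked by their reversible negative shift in half-activation voltage, using only pH-matched recordings without external chelator or added divalent ions. EGTA or EDTA alone shifts activation about −40 mV in these cells, which could make active fractions look inert. Separate recordings with 1 mM EGTA, with and without each fraction, will measure this masking. No fraction will be dropped for losing activity in EGTA, because saturated gating and metal removal both predict that outcome. Purified hits will undergo testing on the weakly zinc-binding H140A mutant and by FRET before being called ligands.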